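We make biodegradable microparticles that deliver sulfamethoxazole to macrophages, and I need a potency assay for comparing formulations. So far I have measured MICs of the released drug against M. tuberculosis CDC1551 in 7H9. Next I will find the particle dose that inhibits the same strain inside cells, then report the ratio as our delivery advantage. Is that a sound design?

A sulfonamide MIC for CDC1551 depends strongly on whether vitamin B12 is present. Its MetH enzyme is defective, so when B12 shuts down the alternative, MetE, folate is trapped and susceptibility climbs steeply. Macrophages apparently supply B12, whereas 7H9 has none. Your ratio could credit the particles for the vitamin's effect.

Assay free and released drug against CDC1551 and MetH-intact H37Rv in three broths: unsupplemented, with B12, and with B12 plus 1 mM L-methionine. Increase light-protected cyanocobalamin from 1 µM until MICs level off. Use doubling dilutions across 0.03–64 µg/mL, about 10,000 washed cells per well, and MTT after seven days at 37°C. Require growth in every drug-free control.

Dividing the unsupplemented MIC by the B12 MIC gives the vitamin's contribution. Persistence with methionine suggests more than starvation.

Then measure delivery directly by comparing loaded particles, free drug, empty particles and no treatment in macrophages with 10% fetal bovine serum. Count both strains at 0 and 72 hours, since broth results cannot establish how particles behave.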